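The cells hit hardest by a treatment are often the least able to report it. Inflamed macrophages, for instance, can burst and stop contributing to a fluorescent measure of mitochondrial oxidants. A well of them may then read no higher than a well of weakly responding mutants that stay intact.

In fly larvae, tissue given a long genetic death signal shows a stress reporter mainly in the survivors. Dying cells respond too, but probably lose the reporter as they deteriorate. The mechanisms differ, yet both readings leave out strong responders.

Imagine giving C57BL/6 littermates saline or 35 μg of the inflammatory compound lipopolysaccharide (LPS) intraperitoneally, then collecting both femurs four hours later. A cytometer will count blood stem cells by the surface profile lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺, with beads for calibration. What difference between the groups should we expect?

Again, detection depends on provoked cells continuing to announce themselves, and any that fall silent go uncounted. With LPS as the provocation and CD201 as the announcement, expect a marked apparent loss. These cells have not burst or died, however, so they can still be found in the same tube.

It is a particular fact about mouse stem cells that they turn down CD201 within four hours of LPS. Counted conventionally, with Sca-1 in its place, their numbers hold steady under these conditions. Define them in both groups as live lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells and report CD201 separately. The positive subset should shrink as the negative one grows.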